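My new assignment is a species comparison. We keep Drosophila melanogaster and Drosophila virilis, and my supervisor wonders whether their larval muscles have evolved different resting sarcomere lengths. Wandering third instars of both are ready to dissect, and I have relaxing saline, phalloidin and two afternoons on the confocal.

Ordinarily I'd compare the two species' averages, but that mixes ancestry with body size, which sarcomere length can track even within an instar. Not every lab finds this, so I'll graph it against VL3 fibre length in each species. Then I'll choose a shared length band, trying 400–500 µm, and compare animal means from VL3 fibres inside it. Without overlap, I'll collect better-matched larvae instead of extrapolating. Our melanogaster must be free of Tubby, which shortens sarcomeres, and I'll film both species crawling, since less active muscle can develop longer ones.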